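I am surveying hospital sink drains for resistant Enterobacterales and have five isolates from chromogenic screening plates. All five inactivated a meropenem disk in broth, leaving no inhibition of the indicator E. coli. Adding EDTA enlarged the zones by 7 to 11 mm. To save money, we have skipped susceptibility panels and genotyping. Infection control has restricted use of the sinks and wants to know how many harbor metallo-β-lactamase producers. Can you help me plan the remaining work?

Your count could be too high. So many cells go into this assay that even feeble hydrolysis by a native serine β-lactamase can empty the disk. If EDTA plus meropenem then suppresses susceptible cells, the drug survives, imitating inhibition of a metallo-β-lactamase (MBL). This explanation rests on very little evidence, and nobody knows how often it applies, so test each isolate.

First, log the zones as mCIM/eCIM positive, with carbapenemase and class unconfirmed and further results pending. Leave the restrictions in place.

Spend your budget first on carbapenem and ceftazidime-avibactam MICs, carbapenemase PCR and a serine-inhibitor test. Resistant isolates with an MBL gene can be counted. For the others, rerun the assay with imipenem and imipenem-relebactam disks. A zone restored by relebactam points to a serine enzyme. Include known serine and MBL producers in every follow-up.

Never remove an isolate from the count without inhibitor tests or sequencing. A real MBL such as IMP-27 can accompany low carbapenem MICs, negative PCR and ceftazidime-avibactam susceptibility.

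Next, examine what EDTA is doing. Suspend a 10 µL loopful in 400 µL water with a meropenem disk, with and without 50 mM EDTA, and plate the disks after two hours. Ask which control the isolate resembles. The 5 mm rule fails here because EDTA alone probably widens the zone. Also set EDTA and meropenem disks side by side on each isolate's lawn, where a lack of synergy weighs against an MBL.

Then vary the cell density. Run the inactivation assay on twofold dilutions and determine MICs across 5 × 10^5 to 10^8 CFU/mL. Activity lost within a few dilutions suggests an inoculum effect without excluding a carbapenemase.

Finally, sequence anything unresolved. Look for GES, IMI and IMP variants that your panel misses, and for extra read depth over the chromosomal β-lactamase gene.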